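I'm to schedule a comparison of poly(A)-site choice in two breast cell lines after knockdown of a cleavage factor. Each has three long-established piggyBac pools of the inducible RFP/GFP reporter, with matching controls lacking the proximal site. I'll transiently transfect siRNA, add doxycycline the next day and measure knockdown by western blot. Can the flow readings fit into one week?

Unequal knockdown is the natural worry, but the blots will show me that. What catches my eye is transient transfection in a comparison across lines. When the measured gene sits outside the genome, real differences can shrink, for unknown reasons. Poly(A) reporter plasmids can do this while still responding to site strength and inhibitors.

That requires the reporter itself to be transient, though. Mine is already in the chromosomes, and only the siRNA comes and goes.

One week will do. I'll transfect targeting and non-targeting siRNA on Monday, induce on Tuesday, and collect cells for flow and blots on Thursday. I'll subtract the matching control's log2(RFP/GFP) and compare the lines with pools as replicates.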